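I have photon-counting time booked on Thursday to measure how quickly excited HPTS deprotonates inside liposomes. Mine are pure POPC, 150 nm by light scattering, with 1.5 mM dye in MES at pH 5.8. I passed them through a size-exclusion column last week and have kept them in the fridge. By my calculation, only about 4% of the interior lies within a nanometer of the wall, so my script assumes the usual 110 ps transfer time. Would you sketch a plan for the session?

Plan for a transfer time nearer 200 ps, and rerun the column on Thursday. Any dye that escaped during storage will pull the decay toward the bulk value.

Your 4% describes volume, and the share of dye at the wall could be much larger. Each liposome's inner leaflet supplies tens of millimolar lipid against your 1.5 mM HPTS, so weak affinity could be enough to slow transfer.

Bring free dye, an unfiltered preparation and the refiltered liposomes, all in your MES buffer. Record each at 440–470 nm with excitation around 400 nm. Only the refiltered sample should be distinctly slow. Otherwise, suspect residual or leaking dye first.

Change the script to fit an effective initial rate, with instrument response included, starting from 5 ns⁻¹ within 2–12 ns⁻¹. Leave late recombination to a separate analysis of I(t)exp(t/5.5 ns).

My estimate has little evidence behind it, and membrane association remains unproven, so use spare time for anisotropy and a salt or loading series. Should you later want proton transfer at the wall itself, you will need lipid-anchored dye.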